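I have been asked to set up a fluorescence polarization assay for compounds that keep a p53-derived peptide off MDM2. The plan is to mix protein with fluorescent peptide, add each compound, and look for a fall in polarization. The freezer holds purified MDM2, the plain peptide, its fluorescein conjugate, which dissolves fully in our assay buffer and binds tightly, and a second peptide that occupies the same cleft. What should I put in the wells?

The tracer need not be the peptide I want to block. If mine bound weakly, or became insoluble with a dye attached, as peptides sometimes do in practice, I would label the other cleft binder and confirm that my unlabeled peptide displaced it. But my conjugate is soluble and binds tightly, so neither difficulty applies. A substitute would only add assumptions about shared contacts. I will use the fluorescein p53 peptide, choose enough MDM2 for about half-maximal binding, and include the plain peptide as my positive control.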